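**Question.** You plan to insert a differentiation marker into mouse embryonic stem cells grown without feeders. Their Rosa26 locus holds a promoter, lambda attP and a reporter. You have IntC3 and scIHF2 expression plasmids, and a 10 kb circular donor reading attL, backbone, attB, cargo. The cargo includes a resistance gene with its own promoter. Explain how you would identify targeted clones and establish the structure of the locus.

**Model answer.** Three recombination sites will be present together, so more than one pairing is possible. An engineered enzyme working outside its native host need not choose as its ancestor does, and a test designed from the ancestral reaction will overlook whatever else it makes. Here, phage biology suggests attP × attB, perhaps after the donor has lost its backbone. Demanding those junctions would undercount targeting, and could discard every useful clone.

In human cells, IntC3 mainly yields attP × attL insertions that retain the entire plasmid. The reason is unknown, so for another species and locus this is a leading hypothesis that needs testing.

I would first draw the donor opened at attL. Exchanging arms gives POP′ × BOP′ → POP′ + BOP′, so there is no attR, and the order is promoter, attP, backbone, unused attB, cargo, attL, reporter. I would also draw whole-plasmid insertion at attB and insertion of a backbone-free circle.

I would screen resistant colonies for all three in parallel. The attL product should amplify from promoter to backbone and from the cargo's far end to the reporter. After subcloning, I would sequence both junctions, confirm the internal order by PCR, and check copy number with a Southern fragment extending into the Rosa26 flank.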